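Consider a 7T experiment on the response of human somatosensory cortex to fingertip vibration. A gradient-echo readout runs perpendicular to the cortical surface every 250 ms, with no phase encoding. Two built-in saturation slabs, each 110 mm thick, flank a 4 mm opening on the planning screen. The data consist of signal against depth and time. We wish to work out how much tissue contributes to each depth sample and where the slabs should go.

The telling figure is the 110 mm thickness. A pulse of duration τ and bandwidth B has a spectral edge roughly 1/τ wide. The gradient maps B onto thickness T, giving a spatial edge of roughly T/(Bτ). Even with Bτ = 8, that is about 14 mm, dwarfing the opening.

Let m(x) be the fraction of signal surviving at sideways position x, and ρ the unsaturated signal. Depth z yields S(z) = ∫ρ(x,z)m(x)dx, so everything beneath those edges contributes.

Centring the slabs at ±(T + G)/2 and lowering the gap G narrows m but also lowers m(0). The outcome varies: +4 mm gives 7–9 mm on some scanners, while others need negative G, meaning overlap.

Hence measure m using phase-encoded images with functional timing and an unsaturated reference, averaging about ten profiles. Descend from G = +5 mm, crossing zero only while m(0) stays sufficient. Keep the narrowest profile with adequate temporal SNR and report its half-maximum width, usually 6–9 mm.

Reaching about 4 mm requires small T and large Bτ: custom 15 mm inner bands with Bτ = 19, set 3 mm apart and backed by thick outer bands.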